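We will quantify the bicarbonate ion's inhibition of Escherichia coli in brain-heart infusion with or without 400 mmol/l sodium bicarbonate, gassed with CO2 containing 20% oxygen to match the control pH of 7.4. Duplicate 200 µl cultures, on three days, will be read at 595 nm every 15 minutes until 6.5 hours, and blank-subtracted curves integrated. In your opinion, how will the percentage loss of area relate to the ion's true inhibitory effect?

Matching pH removes alkalinity as an explanation, but the two broths still differ in more than bicarbonate. The main question is whether the added salt is enough to slow growth by itself.

At 100 mmol/l, a sodium salt would have little effect on E. coli in rich broth. At 400 mmol/l, it adds roughly 700 mOsm/kg, taking the medium from a few hundred to around 1,000 mOsm/kg. E. coli can grow there, and brain-heart infusion supplies protective solutes, but the cells must first adjust to the osmotic shift and will then divide more slowly. A 6.5-hour integral is sensitive to both effects. During exponential growth, a delay of just one doubling roughly halves the density at each reading, and the short run leaves limited time to catch up. The control carries none of this burden.

The gas pushes in the same direction. Holding this much bicarbonate at pH 7.4 takes about 80% CO2, giving roughly 20 mmol/l dissolved CO2, which enters cells freely and can itself restrain growth. Plain broth under that gas would acidify, so it cannot simply share the atmosphere and remain at pH 7.4. Duplicates and three separate days will improve precision without removing either bias.

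Add a control with about 400 mmol/l sodium chloride, matched for measured osmolality and pH, and compare the bicarbonate cultures against that. A lower dose series, such as 25, 50 and 100 mmol/l, each with its own salt control and appropriate CO2, would be easier to interpret. Because bicarbonate and dissolved CO2 rise together at fixed pH, attribute the remaining inhibition to the pair.

As designed, the percentage loss of area will overestimate the ion's true inhibitory effect, probably substantially, because it also includes osmotic, sodium and CO2 stress.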